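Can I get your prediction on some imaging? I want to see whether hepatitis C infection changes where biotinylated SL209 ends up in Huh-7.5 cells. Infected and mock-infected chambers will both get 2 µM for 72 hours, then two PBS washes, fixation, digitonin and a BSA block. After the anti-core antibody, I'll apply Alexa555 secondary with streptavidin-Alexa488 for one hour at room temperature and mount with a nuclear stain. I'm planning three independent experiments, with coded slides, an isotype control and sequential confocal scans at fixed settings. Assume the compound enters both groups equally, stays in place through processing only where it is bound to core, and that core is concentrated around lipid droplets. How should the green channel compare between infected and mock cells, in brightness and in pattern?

Uptake is equal, so what matters is retention. Mock cells have no core and should lose the compound during processing, while infected cells keep it wherever core sits. Streptavidin can also detect endogenous biotin, which is plentiful in liver-derived cells. But most of that is inside mitochondria, which digitonin opens poorly, and any accessible fraction should give similar background in both groups. It shouldn't mimic or hide a droplet pattern.

So I expect mock cells to show only faint, diffuse or mitochondrial green. Infected cells should be brighter, with cytoplasmic rings and puncta around lipid droplets that overlap the Alexa555 core signal and look yellow in the merge.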